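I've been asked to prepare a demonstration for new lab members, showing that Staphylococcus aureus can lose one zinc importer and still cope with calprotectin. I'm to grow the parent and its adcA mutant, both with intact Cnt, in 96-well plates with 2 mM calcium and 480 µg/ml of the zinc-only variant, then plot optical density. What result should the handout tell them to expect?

The demonstration relies on a backup working, but under a narrower stress than the one we mean to illustrate. Whenever a treatment stops removing some substances, the cells have to live with them, and a backup that is adequate in their absence may falter in their presence.

Our backup is Cnt, which collects zinc using staphylopine, a metallophore that also binds other metals. Native calprotectin holds manganese and ferrous iron, whereas this variant lets them go. They probably interfere with staphylopine's zinc delivery, though nobody has pinned down which metal matters. From zinc capacity alone I'd have guessed that the variant would be gentler, since it binds half as much. Yet at this dose it can hold back an adcA mutant that keeps pace with its parent under native protein. So I should expect a lagging mutant, and an audience that leaves believing the opposite of what we intended.

The variant is a different metal environment, so I'll request wild-type protein. I'll rehearse with doses from no inhibition to strong inhibition of the parent, because the evidence covers just one strain and dose. I'll also include cnt and double mutants, since a double mutant that grows worse than either single would reveal the overlap. If the rehearsal agrees, the handout will predict similar growth of parent and adcA mutant with wild-type calprotectin.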